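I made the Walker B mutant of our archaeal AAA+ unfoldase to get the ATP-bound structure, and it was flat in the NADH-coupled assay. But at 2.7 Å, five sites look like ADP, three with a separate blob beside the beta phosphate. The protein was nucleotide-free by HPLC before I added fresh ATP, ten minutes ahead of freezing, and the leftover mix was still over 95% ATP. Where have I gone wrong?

Probably nowhere. Walker B mutants often hydrolyse slowly, and you may have caught ADP with phosphate still bound at three sites. The NADH assay needs ADP release, so it can miss a single turnover. Likewise, 20 µM sites turning over once in 2 mM ATP consume only 1%.

I'd consider these explanations in order:

1. Hydrolysis occurred during the ten minutes. Incubate protein with slightly less ATP than sites under the same conditions, acid-quench at 0, 1, 3, 10 and 30 minutes, then neutralise and run HPLC beside a protein-free control. Substantial conversion by ten minutes would support this.

2. The sites selected contaminating ADP. Even 1% could fill many of them if it binds much more tightly. If the time course is flat, repurify the ATP or add pyruvate kinase and PEP.

3. The density is misassigned. The blobs could be magnesium, or sulfate if present. Compare ATP, Mg-ADP and Mg-ADP plus phosphate against both half maps, without imposed symmetry. Magnesium sits about 2.1 Å from a beta-phosphate oxygen, whereas free phosphate is larger and centred farther out.

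For the ATP state, add ATP on ice and freeze within about 30 seconds, with substrate if available. Failing that, try ATPγS or an additional sensor 1 mutation. Keep this dataset, as it may show a useful post-hydrolysis intermediate.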